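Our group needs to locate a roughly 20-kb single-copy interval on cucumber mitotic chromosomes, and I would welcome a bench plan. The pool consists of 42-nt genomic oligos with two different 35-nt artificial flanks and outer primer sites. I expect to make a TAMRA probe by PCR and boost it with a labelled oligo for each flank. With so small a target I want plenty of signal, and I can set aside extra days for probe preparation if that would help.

Save those days and buy two more secondaries, so that you have both flank sequences and both reverse complements. The two strands of your PCR product offer four binding sequences, and your present plan uses half of them. In cucumber mitotic spreads, four secondaries give brighter painting than two, comparable to single-stranded probes with two. Annealing between the secondaries does not cancel that gain. The method detects mitotic targets down to about 4 kb, so your interval is within its range.

Order the flanks as 33-mers lacking the 2 nt closest to the genomic segment, plus their complements, each with TAMRA on both ends. Pool the four as a 10 μM working solution.

Amplify the library with unlabelled outer primers, run a second PCR with TAMRA-labelled 20-nt flank primers and clean it on a column. Add 1 μL of this double-stranded probe and 1 μL of the four-oligo pool to 10 μL deionized formamide, 2 μL 2× SSC and 4 μL 50% dextran sulphate. Denature it all together, apply it to the slide, incubate overnight at 37 °C and wash as you normally do.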